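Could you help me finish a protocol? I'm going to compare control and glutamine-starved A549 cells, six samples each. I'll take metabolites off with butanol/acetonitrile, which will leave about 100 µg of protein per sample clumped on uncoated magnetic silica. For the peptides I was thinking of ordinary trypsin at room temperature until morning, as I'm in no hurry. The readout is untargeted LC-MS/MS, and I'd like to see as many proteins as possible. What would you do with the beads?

I would give them a one-hour rapid trypsin digest, even with the night to spare. With this preparation, expect roughly 25–30% more identified proteins than your room-temperature plan would give, though that figure rests on one cell line.

Take up each bead pellet in 100 µL of the enzyme supplier's digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide. Add 4 µg of heat-stable rapid trypsin, which is 1:25, and shake at 60 °C and 1,000 rpm for 60 minutes. Then draw off the supernatant, acidify it with 50 µL of 2.5% trifluoroacetic acid, and desalt.

Follow all of that, because nobody knows which of the changes brings the benefit. Heating your ordinary trypsin is no substitute.

Your search report will show more missed cleavages than an overnight digest would. That number covers only the peptides you saw and cannot count the proteins you lost, so look first at protein and peptide totals and sequence coverage. For your untargeted comparison, put all twelve samples through the rapid protocol.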